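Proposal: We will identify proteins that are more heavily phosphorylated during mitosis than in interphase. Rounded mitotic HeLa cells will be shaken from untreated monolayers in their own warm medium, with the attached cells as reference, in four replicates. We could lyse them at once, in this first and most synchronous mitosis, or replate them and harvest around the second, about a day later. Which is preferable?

Review: Relying on the first division of a synchronised population can mislead when the synchronising treatment disturbs the cells, or when the molecules measured peak ahead of the visible event. In cold-shocked Dictyostelium, transcripts precede division and the cold probably distorts the first cycle, so an M/S signature can come out reversed. Hence the use there of 5–7 hours, before the second division, against 3 hours.

Neither requirement is met here. Your cells reach mitosis by themselves and are simply picked out, so there is no arrest to recover from. You also want the phosphorylation present during mitosis itself, which is the state you collect. Waiting a day would only dilute it with interphase cells. Take the first option, lyse straight after shake-off, and compare with the attached cells as proposed.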